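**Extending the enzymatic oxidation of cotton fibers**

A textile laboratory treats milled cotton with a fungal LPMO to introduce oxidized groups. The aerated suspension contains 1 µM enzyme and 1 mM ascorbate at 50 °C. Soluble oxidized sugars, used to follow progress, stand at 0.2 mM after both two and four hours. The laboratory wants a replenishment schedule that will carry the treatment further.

Any schedule should begin with a test of enzyme alone. An LPMO can lose activity well below its melting temperature, leaving enough reductant and cellulose for a second dose. Routinely supplying ascorbate with that dose may give less product, probably because excess peroxide attacks the enzyme.

First divide product by initial ascorbate, since each cleavage uses roughly one molecule. The ratio here, 0.2, leaves room for unused reductant, although it omits side reactions and fiber-bound oxidation, which may be substantial.

Next, prepare five portions of the stalled suspension. Leave one untouched, and give the others, at the original doses, copper-loaded enzyme, ascorbate, enzyme with ascorbate, or cotton with ascorbate. Incubate for about 20 hours, filter, digest the filtrates with endoglucanase and measure oxidized dimers and trimers chromatographically. Correct for dilution and subtract the control.

Recovery with enzyme alone, but not with the enzyme-free additions, identifies inactivation. Ascorbate belongs in the schedule only if it improves on enzyme alone. Evidence for this behavior is narrow and comes from bacterial enzymes, so a fungal enzyme on cotton needs its own check.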